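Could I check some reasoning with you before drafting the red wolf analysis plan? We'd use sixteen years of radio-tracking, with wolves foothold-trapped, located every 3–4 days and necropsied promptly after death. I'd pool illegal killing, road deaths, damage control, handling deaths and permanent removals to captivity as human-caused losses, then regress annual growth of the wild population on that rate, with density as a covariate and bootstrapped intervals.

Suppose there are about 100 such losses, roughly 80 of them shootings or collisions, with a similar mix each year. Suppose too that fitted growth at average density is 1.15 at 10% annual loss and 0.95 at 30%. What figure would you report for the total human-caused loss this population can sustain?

I'm looking for the loss rate at which growth equals 1. Fitted growth falls by 0.20 over 20 percentage points of loss, so each extra point costs 0.01. Starting from 1.15 at 10%, I reach replacement at 25%. That lies between the two fitted values, and the slope is biologically sensible for losses that are largely uncompensated.

My first hesitation is the pooling, since a wolf taken into captivity isn't dead, and managers may remove different animals from those that get shot. But a permanent removal subtracts a wolf from the wild just as a death does. Shootings and collisions make up about 80% of losses, and the mix is stable, so the remainder would need a very different demographic effect to matter, and even that would mainly affect predictions for another mix.

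Next I wonder about killings that go undetected because a collar is destroyed. Locating wolves every few days and examining carcasses promptly limits misclassification, though it can't recover every disappearance. Hidden losses would already be reflected in growth, so the threshold would still apply to losses measured this way, with the true total somewhat higher. Recoding suspicious disappearances would show by how much.

I'd also make sure that any captive releases aren't counted as growth. Two net additions per hundred wolves each year would inflate the threshold by about two points. Nothing given indicates such a subsidy, and it is easily subtracted if present.

I'd report a sustainable total human-caused loss of about 25% per year, at average density and with this mix of causes, alongside the bootstrapped interval for where growth crosses 1. That total includes handling deaths and permanent removals. It is the break-even point, so a management target for recovery should sit below it.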